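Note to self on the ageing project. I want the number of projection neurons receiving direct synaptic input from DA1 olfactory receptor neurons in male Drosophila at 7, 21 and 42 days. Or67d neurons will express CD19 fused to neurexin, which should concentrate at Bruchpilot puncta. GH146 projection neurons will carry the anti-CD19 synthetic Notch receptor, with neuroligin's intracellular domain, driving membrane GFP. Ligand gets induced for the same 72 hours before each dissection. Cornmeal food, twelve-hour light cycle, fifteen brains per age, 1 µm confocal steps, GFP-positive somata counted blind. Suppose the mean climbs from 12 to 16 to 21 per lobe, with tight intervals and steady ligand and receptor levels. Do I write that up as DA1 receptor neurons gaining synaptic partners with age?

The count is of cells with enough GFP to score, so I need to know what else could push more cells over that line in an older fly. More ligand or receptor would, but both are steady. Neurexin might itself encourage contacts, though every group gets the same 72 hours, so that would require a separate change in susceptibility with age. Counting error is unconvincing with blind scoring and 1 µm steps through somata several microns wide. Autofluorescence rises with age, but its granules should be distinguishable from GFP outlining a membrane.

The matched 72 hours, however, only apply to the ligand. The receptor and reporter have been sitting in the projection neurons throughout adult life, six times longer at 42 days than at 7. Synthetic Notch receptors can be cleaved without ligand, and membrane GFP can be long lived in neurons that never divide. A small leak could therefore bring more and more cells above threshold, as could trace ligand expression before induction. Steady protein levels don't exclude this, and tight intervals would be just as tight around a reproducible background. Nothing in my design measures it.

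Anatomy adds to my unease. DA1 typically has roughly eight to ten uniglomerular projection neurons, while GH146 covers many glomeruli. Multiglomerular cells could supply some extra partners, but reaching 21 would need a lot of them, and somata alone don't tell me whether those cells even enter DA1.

Their dendrites would tell me, and the reporter already outlines them. A green uniglomerular neuron that branches only in another glomerulus can't reasonably be counted as a DA1 partner. If such cells appeared only after induction, flat background controls would reassure me while the ligand itself was marking the wrong neurons.

I can't tell from the construct whether it does that, and an unexpectedly high count doesn't identify the cause. It took experiments to find, on evidence that is still limited, that neurexin fusions can label neurons of other glomeruli despite good enrichment at active zones, whereas synaptobrevin and syndecan fusions can be selective. Laboratories disagree about how generally this holds, so it needs testing in my preparation.

I won't write the rise up as a gain of partners. At 7, 21 and 42 days I'll count labelled uniglomerular neurons with dendrites outside DA1, keeping multiglomerular cells separate. Uninduced siblings, scored blind alongside them, will show how much accumulates without induction. If mismatched neurons exceed that background, I'll replace neurexin with synaptobrevin or syndecan and require the replacement to pass the same test. Only a rise above background with a ligand that passes would justify reporting more candidate partners.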